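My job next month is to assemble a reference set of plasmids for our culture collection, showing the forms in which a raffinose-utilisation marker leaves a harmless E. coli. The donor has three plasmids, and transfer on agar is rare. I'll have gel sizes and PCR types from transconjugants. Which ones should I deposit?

The main product of a rare transfer can depend on the recipient, so one strain could leave my set incomplete. That's known for one Salmonella donor, but labs get differing results, and I need to check mine. I'll share each independent donor culture among several recipients and compare product types both ways. If they follow the culture, I'll add independent matings before choosing. Then I'll deposit each recipient's forms separately, describing the set as covering only those strains, even if they all match.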